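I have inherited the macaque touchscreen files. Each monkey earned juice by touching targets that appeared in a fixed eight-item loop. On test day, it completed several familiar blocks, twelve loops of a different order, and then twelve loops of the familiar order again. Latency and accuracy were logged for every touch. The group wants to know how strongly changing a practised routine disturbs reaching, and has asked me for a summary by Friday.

My first thought was to subtract the surrounding blocks from the changed one. But twelve loops leave room to adjust. People begin shifting their predictions within two or three repetitions and take about as long to shift back. If monkeys do likewise, pooling will lower the changed block's latency and raise the baseline, shrinking the effect twice.

So I need median correct latency for every loop, plotted across all three blocks. I am fixing the early window now at sixteen touches, starting after any unpredictable opening targets.

Initial cost will be that window's median minus the median of the last training loops. If breaks affect speed, I will substitute the matching early training window. Adaptation will be early minus late latency in the changed block, using equal windows, less the same difference in the last training block. Recovery gets its own score, and the first three return loops stay out of any baseline.

The timing is borrowed from sparse human gaze data, so our curves must check it. I will also report the pooled cost, and favour it if the changed block is flat.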